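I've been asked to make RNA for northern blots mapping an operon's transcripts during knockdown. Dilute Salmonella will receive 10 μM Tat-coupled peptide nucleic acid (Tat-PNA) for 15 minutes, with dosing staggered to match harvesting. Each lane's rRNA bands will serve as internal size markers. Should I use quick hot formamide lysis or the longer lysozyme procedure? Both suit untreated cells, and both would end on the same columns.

Unequal exposure across many tubes would be the obvious worry, but staggering takes care of that.

I am, however, choosing between methods on their record with cells unlike mine. Two preparations can agree at baseline and diverge after a treatment, and if one disturbs the internal reference, everything measured against it inherits the error.

My reference is rRNA. After this Tat-PNA exposure, hot formamide substantially changes the apparent sizes of 23S and 16S, and columns don't put them right. I could assign wrong transcript lengths and invent a processing event. I can't calculate a correction, since the cause is unknown and I have no figure for the shift. Lysozyme with those same columns gives normal bands.

So I'll take the longer route: RNAprotect, pelleting, 0.5 mg/mL lysozyme in TE for 5 minutes at room temperature, 3.5 volumes of RLT, ethanol to 60%, and miRNeasy columns. A trial with free Tat or another carrier could miss the problem. Before blotting, I'll run 80 ng from cells given each complete conjugate, targeting and scrambled, and check their rRNA against the untreated lane.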